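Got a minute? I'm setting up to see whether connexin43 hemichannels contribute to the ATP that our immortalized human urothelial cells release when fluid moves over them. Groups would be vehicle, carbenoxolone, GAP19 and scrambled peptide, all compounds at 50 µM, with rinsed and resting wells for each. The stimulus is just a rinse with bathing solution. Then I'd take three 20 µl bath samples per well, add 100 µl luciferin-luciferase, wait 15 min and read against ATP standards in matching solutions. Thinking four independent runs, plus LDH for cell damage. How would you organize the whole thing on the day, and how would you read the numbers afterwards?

Since fluid movement is your stimulus, sampling could itself release ATP. Slow withdrawals well above the cells should be minor beside a rinse, and your resting wells capture that contribution. You might also wonder whether GAP19 blocks gap junctions, but it targets a loop-tail interaction needed for hemichannel opening and largely spares junctions over short exposures. Its modest cell entry matters more, because 50 µM may give only partial inhibition.

On the day, equilibrate equally confluent wells in equal volumes and pretreat for 30 to 60 minutes. Rinse identically on a staggered schedule with compounds still present, then sample at a fixed early time, say one minute, alongside the resting partners. Keep every 15-minute wait identical, including for standards containing each compound, and collect LDH samples last.

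Afterwards, convert to ATP, average each well's three samples and subtract resting from rinsed, giving four independent values per treatment. Compare GAP19 with scrambled peptide and carbenoxolone with vehicle. With LDH low and unchanged, a fall with both supports a connexin43 hemichannel contribution. A fall with carbenoxolone alone suggests another target, such as pannexin 1, though check with TAT-GAP19 before excluding connexin43.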